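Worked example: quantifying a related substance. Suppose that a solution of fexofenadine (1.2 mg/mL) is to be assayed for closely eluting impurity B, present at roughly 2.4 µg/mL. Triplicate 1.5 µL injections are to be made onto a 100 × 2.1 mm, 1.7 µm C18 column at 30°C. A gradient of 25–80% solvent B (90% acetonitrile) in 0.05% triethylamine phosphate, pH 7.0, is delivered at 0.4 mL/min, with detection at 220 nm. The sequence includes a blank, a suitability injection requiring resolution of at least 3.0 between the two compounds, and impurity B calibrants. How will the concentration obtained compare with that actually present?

Impurity B is present at 2.4/1200, or 0.2% of the drug. Each injection delivers 1.8 µg of fexofenadine and 3.6 ng of impurity, a workable load for this column and enough impurity to measure at 220 nm.

With a 500-fold excess, could a small drift in pH, temperature, flow or solvent composition bury the impurity under the drug peak? The two would have to move substantially relative to each other. However, impurity B is the meta isomer of fexofenadine, with the same ionisable groups, so small changes shift both in much the same way. Both also remain zwitterionic around pH 7.0. A resolution of 3.0 is twice the conventional baseline value, leaving room for the large peak's broader foot, and triethylamine limits tailing. The suitability injection confirms that separation under the day's actual conditions.

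The impurity can therefore be integrated separately, and calibration against impurity B itself removes any difference in detector response. The concentration obtained will match that present, about 2.4 µg/mL, within ordinary analytical error of roughly a few percent.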